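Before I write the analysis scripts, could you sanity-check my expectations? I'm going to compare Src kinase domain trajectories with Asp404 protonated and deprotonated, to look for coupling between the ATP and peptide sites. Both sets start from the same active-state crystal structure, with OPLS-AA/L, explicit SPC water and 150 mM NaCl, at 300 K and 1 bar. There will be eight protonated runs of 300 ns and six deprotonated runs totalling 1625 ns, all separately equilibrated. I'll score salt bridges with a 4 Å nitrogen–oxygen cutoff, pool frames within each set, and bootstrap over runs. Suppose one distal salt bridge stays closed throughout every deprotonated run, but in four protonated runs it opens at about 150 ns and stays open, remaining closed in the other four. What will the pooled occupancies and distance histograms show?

The protonated set contains 2,400 ns. Four runs each contribute about 150 ns with the bridge open, giving 600 ns open and 1,800 ns closed. The deprotonated set contributes 1,625 ns, all closed.

One concern is unequal opportunity to open. The deprotonated runs average about 270 ns, well beyond the observed opening time, so their shorter length is unlikely to explain the contrast. Each histogram simply needs normalising to its own frame count.

Another is treating the pooled fraction as an equilibrium population. Every run starts closed and no opened bridge recloses, so the fraction depends on the time window. Using only the last 150 ns of the protonated runs would give 50% closed. This limits conversion to a free energy, but leaves the description of the sampled frames intact, and distance traces for each run will make it clear.

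The pooled closed occupancies will be about 75% protonated and 100% deprotonated. The deprotonated histogram will have one narrow peak near 2.8–3 Å. The protonated histogram will have that peak with three quarters of the area, plus a probably broader population beyond 4 Å holding the remaining quarter. Bootstrapping over runs will give a 95% interval of roughly 56–94% for the protonated set and a zero-width interval for the deprotonated set, which only reflects that no opening was seen. Reported alongside the counts of four of eight versus none of six runs opening, these results are suggestive of coupling on this timescale.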